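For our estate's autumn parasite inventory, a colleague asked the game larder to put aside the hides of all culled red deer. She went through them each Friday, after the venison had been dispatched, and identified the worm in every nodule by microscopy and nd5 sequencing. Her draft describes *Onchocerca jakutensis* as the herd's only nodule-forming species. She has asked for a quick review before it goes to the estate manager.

Her identifications can stand, but the word "only" cannot. Skinning carries *O. jakutensis* nodules off with the hide and tends to leave *O. flexuosa* in the fascia over the back muscles. Most of any *O. flexuosa* would have departed with the venison, so it could be common in this herd. She should describe it as inadequately sampled. At the next cull, she should examine each hide alongside its untrimmed carcass, searching the fascia from shoulder blades to sacrum and on the thighs, and identify worms from both before stating the species composition.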